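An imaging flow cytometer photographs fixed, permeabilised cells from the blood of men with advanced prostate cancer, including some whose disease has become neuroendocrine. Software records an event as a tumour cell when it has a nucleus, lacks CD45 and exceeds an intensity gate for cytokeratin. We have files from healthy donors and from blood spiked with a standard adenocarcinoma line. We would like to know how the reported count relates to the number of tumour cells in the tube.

Suppose the tube holds N tumour cells and a fraction r reaches the camera. If a fraction p of those passes the gate, the expected count is N × r × p.

A cell with K accessible keratin sites, of which a fraction f is occupied, gives a signal S = K × f × b, where b is the brightness per bound primary. Detection requires S to exceed some margin T above background. The cell must therefore have K > T / (f × b).

Pooling direct conjugates covers more isoforms and raises f, but f cannot exceed one. When K is small, even full coverage can fail, and p can be only about 0.1. A keratin-rich control clears T easily and reveals nothing of this.

Lowering T admits background events, so the remaining lever is b. Letting several bright secondaries bind each unlabelled primary raises it. However, the secondary must ignore the CD45 antibody, or leukocytes gain signal too. It follows that IgG1 primaries need an IgG1-specific secondary and a CD45 clone of another subclass.

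In practice, suspend the permeabilised cells at room temperature in PBS containing Fc block, 1% BSA and 0.05% Tween 20. Give them 30 minutes with unlabelled CK3-6H5, AE1 and AE3, beginning at 5 µg/mL, and three washes. Follow with 20 minutes in 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, roughly 1:11 CD45-PE 5B1 (IgG2a) and 0.5 µg/mL DAPI. Wash three times and acquire.

Choose concentrations, acquisition settings and T from the weakest relevant line, unspiked blood and a tube without primaries. Replicate spikes near 10, 100 and 1,000 cells test linearity, and 100 × detected / spiked estimates r × p as a percentage. Counts before staining and matched direct and indirect tubes help separate the two factors.

Amplification cannot restore lost cells or help when K is zero. This argument also leaves the size of the gain open, so measure it on your cytometer.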